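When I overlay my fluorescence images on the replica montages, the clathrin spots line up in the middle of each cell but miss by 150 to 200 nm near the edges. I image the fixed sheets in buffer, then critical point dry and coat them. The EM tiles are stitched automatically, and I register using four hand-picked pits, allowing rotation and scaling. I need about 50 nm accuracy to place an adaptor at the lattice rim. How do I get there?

You most likely need many more landmarks and a more flexible transform. Rotation and scaling can't correct uneven distortion, and four pits constrain the edges poorly. Work through these using your existing images:

1. Pick 20 to 50 small, isolated pits per cell, right out to the edges, using Gaussian fits for the fluorescence centres. Fit an affine transform, then a second-order polynomial. Judge each on pits excluded from the fit.
2. Plot the leftover errors as vectors. Jumps at tile boundaries indicate stitching, so restitch with lens correction in TrakEM2, checking against a low-magnification overview.
3. Smooth errors suggest drying shrinkage or optical distortion, which the polynomial should largely absorb. For patchy errors, register locally using neighbouring pits, and exclude torn or lifted edges.
4. Correct the chromatic offset between clathrin and adaptor channels with multicolour beads, since that alone can consume your 50 nm.

If errors remain too large, use coverslips with embedded gold fiducials, checking that they show in your EM preparation. Postfix with glutaraldehyde, tannic acid and uranyl acetate, and keep sheets submerged throughout dehydration.

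If your fluorescence is diffraction-limited, good registration will locate isolated spots but won't resolve a rim around a small pit. Use large flat lattices or dSTORM, and average profiles measured from the EM-defined edge.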